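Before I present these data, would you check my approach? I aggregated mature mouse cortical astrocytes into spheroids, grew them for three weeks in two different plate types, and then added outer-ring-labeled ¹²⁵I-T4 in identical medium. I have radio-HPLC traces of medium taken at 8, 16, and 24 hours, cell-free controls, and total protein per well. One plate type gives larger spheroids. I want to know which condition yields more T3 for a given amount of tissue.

Comparing raw T3 counts could favor the larger spheroids simply because they contain more tissue. Your medium samples themselves are appropriate. Sonicates become necessary in precursor-rich young organoids, where active D2 may yield no detectable T3 outside the cells, but you used mature astrocytes, which export it.

Choose a time point within the linear rise and subtract the cell-free control. Calculate release as 2 × corrected T3 share of counts × pmol T4 supplied ÷ (mg protein × hours). Then compare the plate types using one average per independent preparation.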